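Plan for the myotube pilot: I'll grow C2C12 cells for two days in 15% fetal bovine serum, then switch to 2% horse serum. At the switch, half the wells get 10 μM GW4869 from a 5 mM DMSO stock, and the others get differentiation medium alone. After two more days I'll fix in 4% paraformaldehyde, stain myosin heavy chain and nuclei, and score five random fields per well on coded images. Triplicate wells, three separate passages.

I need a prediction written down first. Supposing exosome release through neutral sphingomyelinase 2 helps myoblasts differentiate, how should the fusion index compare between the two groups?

Diluting a 5 mM stock to 10 μM gives the treated wells 0.2% DMSO, which the comparison wells lack. DMSO can suppress myogenic differentiation, but marked suppression is associated with roughly 1 to 2%. At 0.2% for two days, its effect is probably small and unlikely to reverse the prediction or mimic a large reduction. It would matter mainly when interpreting a slight difference.

GW4869 also dissolves poorly in DMSO, so a 5 mM stock may be partly a suspension. Settling would make dosing uneven and could weaken the effect, but would not change its direction. Warming and thoroughly mixing the stock, then checking the wells for precipitate, addresses this.

Horse serum brings vesicles of its own, which could in principle substitute for those the cells stop releasing. However, both groups receive the same low concentration, and erasing the difference would require serum vesicles to replace the myoblast signal almost completely. There is little reason to expect that.

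The prediction to record is that the fusion index will be lower with GW4869 than with medium alone, with a smaller share of nuclei inside multinucleated, myosin heavy chain-positive cells. Fusion is still early at two days, so the absolute gap may be modest. Adding 0.2% DMSO to the comparison wells would make a small reduction easier to attribute to the drug, but the expected direction is the same.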